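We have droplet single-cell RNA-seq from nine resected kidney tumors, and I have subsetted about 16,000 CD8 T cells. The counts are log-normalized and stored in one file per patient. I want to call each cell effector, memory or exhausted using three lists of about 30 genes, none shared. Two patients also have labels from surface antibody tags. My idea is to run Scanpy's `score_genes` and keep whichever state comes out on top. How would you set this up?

The most important change is to score with Adjusted Neighborhood Scoring (ANS) from the start. Scanpy draws controls from 25 expression bins, and the highest covers a huge range. Markers low in that bin score too low, while those near its top score too high. Each list acquires its own offset, which can sweep related T cell states into one label even without shared genes.

1. Combine the CD8 cells from all patients, since separate scoring changes the controls and amplifies batch differences.
2. Sort all genes by their mean log-normalized expression in this pool.
3. Set c = 100 and drop markers among the top c/2 = 50 genes, which cannot be matched. If few survive, extend the list or lower c.
4. For each signature, take its genes out of the ranking and calculate a rolling average of gene means over c consecutive genes.
5. Choose as each marker's controls the window whose average lies closest to its mean.
6. For every cell, calculate score = mean over markers of (marker expression − mean control expression).
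7. Give the cell its highest-scoring label.

Next, confirm that each signature averages near zero over the pool. Plot the scores within your antibody-defined groups, and suspect an offset if the same signature leads in all of them.

In those labeled cells, also compare the balanced accuracy of your calls with ten-fold cross-validated logistic regression on the same three scores. If regression does much better, the scales are mismatched. If both do poorly, you need more informative lists, which is a particular risk with borrowed ones.

Expect some errors regardless. The scores depend on which cells you included, so a winning exhaustion score cannot prove that exhausted cells are present. Keep the continuous values for examining cells in transition.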